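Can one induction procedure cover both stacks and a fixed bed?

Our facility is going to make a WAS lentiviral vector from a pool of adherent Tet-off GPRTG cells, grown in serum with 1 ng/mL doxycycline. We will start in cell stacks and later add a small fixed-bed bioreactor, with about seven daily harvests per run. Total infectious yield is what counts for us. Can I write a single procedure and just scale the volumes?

You need two procedures, because emptying and refilling has different consequences in the two vessels.

For the stacks, do this:

1. Plate 2 × 10⁴ cells/cm² and culture for 96 hours with 1 ng/mL doxycycline.
2. Empty the stack and add medium without doxycycline. Do not rinse.
3. Change the medium every 24 hours. The first collection is waste, and harvesting starts at 48 hours.

Most people would put a rinse into step 2 to get rid of the last of the drug. Your cells induce without it, and adding it gives you less infectious vector with more variation between stacks.

In a fixed bed, exchanging the vessel volume amounts to a wash in its own right, so copying the stack procedure brings back the very thing you removed. For a long run, do this instead:

1. At induction, leave the growth medium in the vessel.
2. Start perfusing doxycycline-free medium at about 0.16 mL/cm² per day, which dilutes the drug gradually. That is about 1.6 L daily for each square meter of bed.
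3. Collect and titer the outflow daily, and add up titer times volume across the harvests.

In an iCELLis Nano, this can keep output going longer and give around a quarter more virus across seven harvests. The price is a slower start, as you may give up about a third of the yield across the first three. Anyone stopping at about three harvests should therefore exchange the volume. Exchanged beds can also be quite reproducible, so the variability of rinsed stacks is no reason to avoid that.

Treat both fractions as rough, since there is little run-to-run evidence behind them. You can check them by plotting cumulative yield for each induction in your own reactor.

For the work you describe, specify drain and refill for the stacks and perfusion alone for the bed.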